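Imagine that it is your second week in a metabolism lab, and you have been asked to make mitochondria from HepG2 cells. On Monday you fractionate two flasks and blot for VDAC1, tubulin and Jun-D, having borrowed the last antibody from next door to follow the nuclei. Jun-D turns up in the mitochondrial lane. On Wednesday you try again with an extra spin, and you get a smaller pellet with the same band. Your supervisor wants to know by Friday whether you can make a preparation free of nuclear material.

Get an antibody to histone H3 and let that decide. Nothing else you change this week will matter as much. In HepG2 cells, some Jun-D belongs in the mitochondria, and so does some c-Jun. Whenever you pellet the organelles, you pellet those proteins too, so your two blots have left the question open. H3 is built into nuclear chromatin, which is the material you are trying to detect. And please don't go back next door for STAT3, CREB, RelA, MEF2D, the glucocorticoid receptor or estrogen receptor beta. Every one has been reported in mitochondria.

At the bench, homogenize gently and bring the nuclei down for 7 minutes at roughly 720 × g. Draw off only the upper 70% of the liquid, and give that 12 minutes at 10,000 × g to collect your mitochondria. Run matching amounts of nuclear, mitochondrial and cytosolic protein, around 15–20 µg per lane. You are looking for something near 17 kDa, so keep the dye front on the gel and choose a 0.2 µm membrane if you can.

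Now probe for H3, VDAC1 and tubulin. Is H3 strong in the nuclear lane? If it isn't, fix the blot before you trust an empty lane elsewhere. Then turn to the mitochondria. You want enriched VDAC1, faint tubulin, and H3 that you can barely see, if at all, on a long exposure. If you have those, accept the preparation, Jun-D and all. If H3 stands out, redo the slow spin or ease up on the homogenizer.

On Friday, be careful about what you claim. You haven't tested for endoplasmic reticulum or other organelles in that pellet. Showing that a protein really resides in mitochondria takes independent evidence, such as immunogold counts against a secondary-only control. And other cell lines may behave differently, so test any new marker beside H3 in the cells you actually use.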